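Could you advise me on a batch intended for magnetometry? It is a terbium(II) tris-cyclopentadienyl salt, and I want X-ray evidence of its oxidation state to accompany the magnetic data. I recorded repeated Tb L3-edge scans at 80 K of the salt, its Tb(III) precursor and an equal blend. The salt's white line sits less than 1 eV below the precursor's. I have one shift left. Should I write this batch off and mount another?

Calling the batch oxidized on that evidence could cost you a good sample. This Tb(II) is 4f⁸5d¹, and a diffuse 5d electron lowers the white line by only 0.2–1 eV. The clearer difference is a faint precursor shoulder that disappears on reduction, so here is my plan.

First, calibrate and normalize all three spectra and calculate d²μ/dE² on a shared grid. Apply the same smoothing throughout, using the least that makes the precursor's shoulder repeat between scans.

Next, find the precursor's minimum about 2–3 eV below its white-line maximum. Don't confuse it with the deep minimum from the peak itself. Your blend should show a weaker version.

Then inspect the salt. If the minimum is missing while both references show it at similar noise, the salt was predominantly divalent in the beam. A shallow remnant means some Tb(III). Compare early and late scans for ingrowth.

Finally, use your shift to remeasure after air exposure, which should move the peak to the trivalent position. Don't quote a purity for the magnetic analysis without measuring a mixture series.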